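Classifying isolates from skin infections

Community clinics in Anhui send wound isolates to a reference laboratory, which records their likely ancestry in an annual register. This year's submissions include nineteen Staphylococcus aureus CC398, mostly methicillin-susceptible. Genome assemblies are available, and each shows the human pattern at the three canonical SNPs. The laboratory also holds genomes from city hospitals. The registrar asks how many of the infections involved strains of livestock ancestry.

The tempting answer is none, but the assay detects only the livestock lineage prevalent in Europe and North America. A second animal-adapted lineage circulates in China, includes pig MRSA, and shares the human SNP pattern. Comparing patients only with other patients will leave it unrecognised.

First, widen the collection. Chinese animal genomes are the essential addition, and they must include susceptible isolates, since most members of the regional lineage are not MRSA. Add farm workers, hospital patients and international references.

Second, infer a core-genome phylogeny after masking recombination. Mark the classic livestock clade by its SNPs, expecting tet(M) in most members.

Third, display host, SCCmec, resistance genes, scn, chp and sak across the whole tree.

Fourth, classify each wound isolate by its supported clade. One that falls among Chinese animal isolates and lacks a full immune evasion cluster is regional livestock. The genes tet(L), aac(6')-aph(2'') and erm(B), often on one island, strengthen that call, while fexA is only sometimes present. One that falls among human isolates, generally with immune evasion genes, is human-associated. Chinese hospital MRSA in this group typically have a truncated type V SCCmec. Record other placements as unresolved.

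Fifth, establish which markers work in the province, using farm and hospital isolates collected over the same period. A marker must reach 70% of both isolates and sequence types in one setting while staying below 30% of both in the other. Counting sequence types limits the influence of a single clone, although farm markers may still largely reflect CC9.

Finally, verify that each clade's hosts and genes tell the same story, and report the regional livestock and unresolved counts separately. The regional lineage's frequency is poorly known, so no particular total should be expected. Livestock ancestry also does not prove that a patient had contact with animals, which requires an exposure history.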